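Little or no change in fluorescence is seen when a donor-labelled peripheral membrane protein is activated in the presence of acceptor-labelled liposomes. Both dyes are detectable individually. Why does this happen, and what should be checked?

Usually either too little of the labelled protein binds, or the bound donor sits too far from the acceptors for efficient FRET. To distinguish these, float the same mixture through a sucrose gradient with and without activator, running unlabelled protein alongside.

If neither protein binds, check the activator, magnesium, any required lipid anchor and the anionic lipid content. Then titrate lipid from about 25 to 500 µM against 0.1 to 0.5 µM donor, since unbound protein dilutes the signal. If assembly is cooperative, add unlabelled protein to reach a working concentration. If only unlabelled protein binds, reduce the labelling or move the dye. Binding in both conditions means FRET may already be present before activation.

If binding responds normally, suspect distance. Typical pairs transfer half their energy at 5 to 6 nm and very little beyond 10 nm. Move the donor nearer the membrane-binding surface and use 1 to 2 mol% acceptor lipid. Also check for free dye on a fluorescence-scanned gel, and remove it by gel filtration.

For the repeat, record full emission spectra and compare donor quenching with that on acceptor-free liposomes, subtracting blanks without protein. Dissolving the vesicles with detergent at the end should restore donor emission if FRET was present. Should the signal remain small, quantify binding by flotation instead.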